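Electron microscopy of antibody fragments bound to an influenza protein is meant to show which sites a vaccine boosts. The complexes must first be purified, and weakly attached fragments possibly detach along the way. A boosted site can be missing from an otherwise convincing map.

Antibody staining of schistosome larvae has a comparable blind spot. A protease applied to make them permeable often leaves nerves unlabelled, probably by consuming the antibody's targets, while cilia stain brilliantly. Both cases suggest that preparation can delete part of a picture and leave enough to inspire confidence.

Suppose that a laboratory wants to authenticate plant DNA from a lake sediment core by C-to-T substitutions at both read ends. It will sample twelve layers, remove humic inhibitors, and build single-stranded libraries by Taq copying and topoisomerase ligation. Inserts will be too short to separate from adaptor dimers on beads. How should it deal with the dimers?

One option puts uracil in the first adaptor and digests dimers with uracil-DNA glycosylase and APE 1. That exposes the evidence to an enzyme able to destroy it. Deaminated cytosines stand where the nerves and weak antibodies stood, and old plant DNA could be dismissed as contamination.

The particulars come from a few ancient extracts and cannot be deduced. Even after copying, digestion erases the 3′ rise, leaving yield, mapping rate and, puzzlingly, the 5′ rise intact. Treated and untreated aliquots would show whether sediment follows suit.

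The laboratory should therefore omit both enzymes and order a short, HPLC-purified, 5′-phosphorylated adaptor with a dSpacer, a stable abasic analogue, at the uracil position. Five minutes of fill-in at 72°C should precede uracil-tolerant amplification. Because this suppresses dimers less strongly when DNA is very scarce, it should run a blank and dilutions reaching the poorest layer's input.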